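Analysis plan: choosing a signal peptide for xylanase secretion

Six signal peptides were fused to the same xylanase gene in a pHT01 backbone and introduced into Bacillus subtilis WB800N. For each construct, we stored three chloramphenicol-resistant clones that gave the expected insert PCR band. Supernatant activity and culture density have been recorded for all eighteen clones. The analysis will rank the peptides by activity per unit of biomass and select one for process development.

Admit a clone to the ranking only after showing that it contains free plasmid. WB800N has a pBR322-derived plasmid integrated at ispA, including bla, the ColE1 origin, part of tetA, and cat interrupted by neo. Our vector can recombine there, leaving a resistant, insert-positive clone whose lower gene dosage could be mistaken for poor secretion.

1. Restreak all clones, and process untransformed WB800N alongside them.
2. Treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
3. Run uncut and digested DNA beside the corresponding original construct.
4. Include only clones showing free plasmid and every expected fragment, with neither seen in the host.
5. Replace failed clones without counting their activity against the peptide.
6. Repeat the expression cultures, recheck the plasmid at harvest, and rank peptides by mean activity divided by OD600.

The frequency of integration and its cost in yield are unmeasured, and signal peptides can truly differ severalfold. Low activity alone will therefore never justify exclusion. If the panel needs rebuilding, we will use KO7, which has no vector remnants.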